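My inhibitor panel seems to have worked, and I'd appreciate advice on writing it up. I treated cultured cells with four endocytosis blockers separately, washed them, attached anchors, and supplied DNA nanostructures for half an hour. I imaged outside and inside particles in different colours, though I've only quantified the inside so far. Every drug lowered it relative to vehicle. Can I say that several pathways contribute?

Quantify the outside channel before naming any pathway. It may well have fallen too, because these pretreatments can cut binding even to artificial anchors. Four apparent entry blocks could partly reflect a shared shortage of attached particles.

Express each background-corrected channel as a fraction of its vehicle control. Pursue pathway claims where the inside fraction is substantially smaller than the outside fraction. Where they are similar, write that reduced attachment could account for the change. This effect has been little tested across systems, so confirm it with a cold binding assay.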